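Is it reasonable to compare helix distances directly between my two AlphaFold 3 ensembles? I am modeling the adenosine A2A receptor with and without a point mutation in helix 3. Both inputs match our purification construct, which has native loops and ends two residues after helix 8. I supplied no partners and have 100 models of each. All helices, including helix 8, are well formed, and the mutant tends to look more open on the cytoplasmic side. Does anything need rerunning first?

You can go ahead with the models you have. The usual reason to rerun a receptor predicted alone is that its input included a long, disordered C-terminal tail. AlphaFold 3 can place that tail in the effector cavity and bias the surrounding helices. Your sequences stop two residues after helix 8, so there was no tail to insert.

Measure the Cα distances from 3.50 to 6.36 and from 5.58 to 8.47 in every model. Plot a two-dimensional histogram for each ensemble on matching axes, and add experimental active and inactive A2A structures as landmarks. Look at whether the mutant's distribution shifts across many seeds or whether a few unusual models caught your eye.

If the shift holds, report it as a predicted conformational difference between these constructs. The ordinary limits apply: training data influence which states appear, and the share of open models does not tell you how much time the protein spends open. A conformational sensor or G protein recruitment assay would test whether the mutation has the suggested effect.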